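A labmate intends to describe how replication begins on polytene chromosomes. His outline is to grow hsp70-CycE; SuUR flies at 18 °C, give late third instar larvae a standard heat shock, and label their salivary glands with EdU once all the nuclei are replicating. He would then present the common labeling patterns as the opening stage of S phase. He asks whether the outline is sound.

A quick run of this outline would present a mixture of stages as the beginning of S phase. Following a standard 37 °C shock, these nuclei start at widely different times. By the time they all label, some two to three hours later, the first ones are well past initiation, and the fully labeled gland only looks uniform.

The essential revision is to lower the pulse to 35 °C for 30 minutes. Each gland then contains newly started nuclei 70 minutes after the pulse, and none remains unlabeled at 90 minutes.

He should take larvae just before they pupate, when natural replication has mostly ended, and keep them at room temperature after heating. The dissected glands need 7–10 minutes in 4 µM EdU, followed directly by fixation. Unshocked larvae of the same stage should accompany his first run, and he should grade nuclei by pattern, since modest differences in stage will remain.

I would approve the work at 35 °C, with dissections at 70 and 90 minutes and the opening stage described from the earlier sample.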